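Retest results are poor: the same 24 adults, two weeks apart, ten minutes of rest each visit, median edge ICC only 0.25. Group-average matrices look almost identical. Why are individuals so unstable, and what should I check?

Probably nothing is broken. A median edge ICC of 0.25 is typical for ten minutes of rest. Slow, autocorrelated BOLD signals provide few independent samples, so each edge is noisy relative to the real differences between people. Averaging 24 people suppresses that noise and leaves their shared pattern, which is why the group matrices match.

The quickest check is to compare split-half reliability within visits against reliability between visits, using five-minute segments for both. If they're similarly poor, scan length is the main limit. If within-visit values are much better, look at drowsiness, caffeine, time of day and registration. Then see whether the least stable participants moved most or lost most frames. Split the ICCs by network too, since subcortical and dropout regions drag the median down. Stronger denoising can lower ICC because motion is itself repeatable, so don't choose a pipeline on ICC alone.

With these data, use network averages or multivariate scores, and average both visits for trait analyses, which should lift 0.25 to about 0.4. Bootstrap participants for confidence intervals, as 24 gives imprecise estimates. Also try matching each person's first matrix to their second. Good identification would show that stable individual patterns are there.

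Next time, collect 30 to 40 minutes per person per time point, in several runs with eyes open and monitored, ideally using multi-echo.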